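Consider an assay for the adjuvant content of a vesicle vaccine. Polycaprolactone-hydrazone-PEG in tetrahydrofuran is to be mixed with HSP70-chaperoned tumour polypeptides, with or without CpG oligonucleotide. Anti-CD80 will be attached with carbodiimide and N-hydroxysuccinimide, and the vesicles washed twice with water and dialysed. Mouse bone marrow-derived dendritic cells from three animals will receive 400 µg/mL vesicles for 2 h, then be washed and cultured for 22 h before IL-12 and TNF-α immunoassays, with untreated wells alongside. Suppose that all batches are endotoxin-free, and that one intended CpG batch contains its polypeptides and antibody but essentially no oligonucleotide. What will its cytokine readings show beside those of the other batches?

Your faulty batch is, in composition, the same as the deliberately CpG-free preparation. It has the polymer, polypeptides and antibody, but nothing to provide the intended TLR9 stimulus. What matters is whether the assay leaves enough room to see that missing contribution.

The remaining ingredients could stimulate the cells themselves. Particle uptake, antibody engagement of CD80 or Fc receptors, and HSP70 complexes may all raise cytokines above untreated levels. To conceal missing CpG, however, they would have to drive secretion close to its ceiling. That is unlikely without endotoxin, since polycaprolactone and PEG are weak stimuli and clean HSP70 is at most a modest one. CpG delivered to endosomes strongly induces IL-12 and TNF-α in these mouse cells, and material taken up during the two hours can keep signalling after the wash.

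Cell death at 400 µg/mL could also flatten the differences, but it would need to be extensive, or much worse in the CpG batches. These polymers are generally well tolerated, exposure is brief, and washing and dialysis should remove the tetrahydrofuran and coupling reagents. All vesicle groups also receive the same dose, so minor toxicity should not change their order.

Expect the faulty batch to match the deliberately CpG-free vesicles and to fall clearly below properly loaded batches for both cytokines, probably most distinctly for IL-12. It may still read above untreated wells, so judge it against the CpG-free and complete vesicles within each animal's cells. The assay should flag it as lacking adjuvant activity, and a direct oligonucleotide measurement on disrupted vesicles would then confirm the cause.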